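Picture a row of identical genes in yeast, with one DNA strand nicked at each end. Repair can lengthen the row. Make both nicks highly efficient, though, and you may gain fewer copies than with one weakened, possibly because the breaks coincide. The general point is that the very thing that drives a process can, in excess, hold it back.

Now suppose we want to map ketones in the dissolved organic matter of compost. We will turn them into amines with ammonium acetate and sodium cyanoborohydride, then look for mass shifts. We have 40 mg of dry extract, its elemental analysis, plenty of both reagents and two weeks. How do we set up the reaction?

We are free to push as hard as we like, and wherever yield has a summit, that freedom lets us walk straight over it. Our reagents are the nicks, and our amines the added copies. Pour in reagent and we may miss ketones, then blame the compost.

With river organic matter, 50 equivalents of ammonium and 10 of hydride per oxygen gives around half the nitrogen-containing signal of 10 and 2. The reason is unknown, and compost may peak elsewhere. Nor can we borrow the trick of weakening just one partner, which is untested here.

So take 2 mg portions, and compare 2/0.4, 10/2 and 50/10 for 48 hours against reagent-free controls. Acidify in the hood, since hydrogen cyanide can come off. Pick the dose where nitrogen-containing signal and extracted nitrogen are highest. If you want more conversion, try seven days, and measure how much carbon that costs you.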